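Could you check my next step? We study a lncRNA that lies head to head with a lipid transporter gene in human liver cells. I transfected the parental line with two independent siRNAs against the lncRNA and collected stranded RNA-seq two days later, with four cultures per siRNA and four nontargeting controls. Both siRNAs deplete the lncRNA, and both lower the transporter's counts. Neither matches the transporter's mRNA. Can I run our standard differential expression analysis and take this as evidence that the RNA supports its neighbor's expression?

Data like yours arise when siRNAs direct the destruction of an RNA while its DNA stays intact. A neighbor's counts can mislead after a genomic deletion, which may remove termination signals and let surviving promoters transcribe into adjacent genes. Your cells retain every termination signal, so that concern does not apply.

Go ahead with the standard analysis. Test each siRNA against the controls using gene counts, and report fold changes with adjusted P values. If both give a significant decrease, that supports a role for the RNA in maintaining the transporter's expression.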